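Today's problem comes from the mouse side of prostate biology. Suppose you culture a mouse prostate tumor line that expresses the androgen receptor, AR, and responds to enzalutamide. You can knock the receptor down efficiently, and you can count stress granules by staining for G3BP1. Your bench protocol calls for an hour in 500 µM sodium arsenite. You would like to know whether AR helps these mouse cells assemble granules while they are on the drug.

The number that should catch your eye is 500. That much arsenite is fine for testing an essential granule nucleator, but AR is a helper. Its contribution disappears above roughly 100 µM, probably because severe stress drives assembly without it. Both groups would fill with granules, and you might wrongly dismiss the receptor.

So where can you see it? Enzalutamide lowers the assembly threshold in human AR-positive prostate cancer cells. The drug alone gives no granules, and neither does about 20 µM arsenite, but together they do. You need to find that condition in your mouse cells.

First, pretreat for 24 hours with 10 µM enzalutamide or vehicle. Using control-siRNA cells, try an hour of 0, 10, 20, 50 and 100 µM arsenite. Take the lowest dose at which drug-treated cells clearly respond and vehicle-treated cells remain at background. Check that the drug alone does nothing. Don't aim for a half-maximal response in vehicle, because that overshoots for sensitized cells.

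Next, put knockdown and control cells through the combined treatment, and fix parallel wells at 30, 60 and 75 minutes. If AR contributes, expect fewer positive knockdown cells at 30 and 60, with the gap closing near 75. We call that a delay, and it does not make AR essential.

Then do your checks. Use high-dose arsenite to show that both groups can make granules. Blot for G3BP1, YTHDF3, YB-1 and CAPRIN1, which should be unchanged. Since siRNA removes both message and protein, also try an AR degrader and confirm that the mRNA remains. Normal assembly after protein removal would point toward the transcript.

Finally, remember that this window rests on one human line and one siRNA. It may not carry over to mouse, so verify sensitization, move the times to suit your controls, and confirm with a second siRNA.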